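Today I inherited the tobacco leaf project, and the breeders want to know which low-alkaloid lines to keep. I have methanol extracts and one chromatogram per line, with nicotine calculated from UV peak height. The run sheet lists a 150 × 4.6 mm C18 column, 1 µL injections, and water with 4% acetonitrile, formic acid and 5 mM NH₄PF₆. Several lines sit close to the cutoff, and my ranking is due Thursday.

I should rerun with 20 mM salt, making up extracts and standards in mobile phase, before ranking anything. A microliter seems negligible, but when scarce PF₆⁻ provides the retention, that much methanolic sample can deform nicotine's peak differently each time. Heights could then shuffle my borderline lines. If I must keep both the eluent and the methanol, I'll inject 0.5 µL. Evidence for these limits is narrow, so I'll superimpose six runs of the richest extract and trust the ranking only once shoulders, widths, tailing and areas agree.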